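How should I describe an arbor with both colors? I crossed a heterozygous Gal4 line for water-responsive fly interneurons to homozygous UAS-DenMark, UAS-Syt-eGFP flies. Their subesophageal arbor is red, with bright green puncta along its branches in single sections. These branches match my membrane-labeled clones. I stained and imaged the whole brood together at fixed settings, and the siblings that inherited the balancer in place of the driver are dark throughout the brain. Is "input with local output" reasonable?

**Best answer:** Green puncta form where tagged synaptotagmin collects with synaptic vesicles, while DenMark accumulates in dendrites. Subesophageal puncta become doubtful when the reporter stock produces green there on its own, apparently independently of Gal4. Your balancer siblings carry that same reporter without a driver, were handled identically, and are blank, so this concern does not apply. Your puncta depend on the driver and follow the cells' branches. Go ahead with the usual reading, and write that the labeling suggests a dendritic arbor that also makes local output.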